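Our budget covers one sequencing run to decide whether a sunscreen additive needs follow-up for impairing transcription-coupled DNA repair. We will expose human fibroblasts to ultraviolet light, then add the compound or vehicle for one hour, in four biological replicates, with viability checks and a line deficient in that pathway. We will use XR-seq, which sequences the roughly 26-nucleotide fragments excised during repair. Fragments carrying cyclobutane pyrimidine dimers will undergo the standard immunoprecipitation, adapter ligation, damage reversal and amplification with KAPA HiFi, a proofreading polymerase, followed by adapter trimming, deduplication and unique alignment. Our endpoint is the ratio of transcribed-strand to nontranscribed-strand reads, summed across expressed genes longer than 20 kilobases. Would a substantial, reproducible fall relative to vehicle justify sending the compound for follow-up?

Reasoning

Could a sunscreen additive lower this ratio simply by shielding the cells? It arrives after irradiation, when essentially all the directly formed dimers already exist, so both groups start with comparable damage. At one hour, transcription-coupled repair strongly favours the transcribed strand, while global repair of these dimers is slow. There should be plenty of asymmetry to lose, and the deficient line shows what losing it looks like.

What if damage reversal leaves some dimers behind? A proofreading polymerase stalls at them, so those fragments drop out. However, reversal acts on purified DNA, after the compound has been washed away, and the enzyme cannot tell which strand a fragment came from. Losing a tenth of each leaves the ratio unchanged. Differences in thymine content could introduce a small strand bias, but the same genes are compared in both groups, so I see no route to a large treatment effect.

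Might deduplication or unique alignment flatten the signal? Short fragments map imperfectly, but complementary strands share the same mappability. Deduplication compresses ratios when independent fragments often have identical ends. Here, millions of reads are spread over hundreds of millions of bases, making such coincidences uncommon. Pooling long genes also makes counting noise small, leaving biological variation for the four replicates to capture.

Could the ratio fall for another biological reason? Faster global repair would add reads to both strands, but moving an illustrative ratio of four down to two would require tripling it within the hour, which seems unlikely. Inhibiting transcription would also reduce the ratio, because elongating polymerase is the damage sensor. Yet that would still impair transcription-coupled repair, and finding the mechanism is what follow-up is for. The viability checks cover gross toxicity.

Yes, a substantial, reproducible fall relative to vehicle would justify sending the compound onward. I am confident that the design supports this limited decision, and I would go ahead with the sequencing run as planned.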